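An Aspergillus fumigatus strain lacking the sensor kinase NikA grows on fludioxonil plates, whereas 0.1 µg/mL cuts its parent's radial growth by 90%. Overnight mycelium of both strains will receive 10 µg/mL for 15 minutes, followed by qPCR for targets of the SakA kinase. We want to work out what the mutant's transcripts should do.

The usual argument runs from resistance to no sensing to no induction. It fails because days of growth and minutes of signaling are separable outcomes.

Let x be concentration divided by the wild-type IC90, the concentration inhibiting growth by 90%. As a simple model, write induction over vehicle as a sensor contribution S plus other input B:

Wild type: W(x) = S(x) + B(x)

Mutant: M(x) = B(x)

The mutant is flat only where B is negligible, which resistance cannot guarantee. With fludioxonil in overnight mycelium, expect B to be negligible at x = 1 and 10 but appreciable near 100. Here x = 10/0.1 = 100, so predict real induction, weaker than the parent's.

Apparent sensor dependence, 1 − M/W, shrinks as B's share grows. It follows that you should treat both strains with vehicle, 0.1, 1 and 10 µg/mL, measure transcripts and SakA phosphorylation, and judge dependence at the lowest doses that clearly activate the parent. Report that range.

The mechanism behind B is unknown and its onset is not fixed, so titrate again whenever medium, culture age or exposure changes.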